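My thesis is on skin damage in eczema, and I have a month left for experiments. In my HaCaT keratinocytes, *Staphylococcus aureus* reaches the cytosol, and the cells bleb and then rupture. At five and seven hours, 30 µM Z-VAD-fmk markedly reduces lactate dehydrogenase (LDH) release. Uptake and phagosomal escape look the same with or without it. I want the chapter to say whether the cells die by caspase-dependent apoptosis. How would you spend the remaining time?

Spend it finding out whose protease the drug is blocking. *S. aureus* secretes staphopain A, which promotes just this sequence of blebbing and rupture, and Z-VAD-fmk inhibits that enzyme as well as caspases. Uptake, escape and early multiplication all proceed without staphopain A, so your controls would look normal either way, as would colony counts.

1. Check now that your strain produces staphopain A. Request an existing deficient mutant with its parent and complemented derivative, plus caspase knockout keratinocytes.

2. While waiting, test the purified protease on a fluorogenic substrate over a range of drug doses around 30 µM. Include a vehicle control, a blank without enzyme and E-64 as a known inhibitor.

3. Give top priority to infecting cells with all three strains, each with drug or vehicle. Keep uninfected wells for both treatments and subtract their values. The fraction protected is then 1 − (drug LDH / vehicle LDH).

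4. Extend your time course to ten hours or longer. Expect the mutant to cause only a small fraction of the usual lysis at first and to catch up later. You cannot judge protection until there is death to prevent.

5. Compare the strains. A benefit that remains with the mutant shows that the drug acts on something else. A benefit confined to the parent and complemented strains fits staphopain inhibition, but also fits caspases acting after staphopain A.

6. See whether the caspase knockout reproduces the drug's effect. In parental cells, follow caspase activity and membrane integrity together to establish which changes first. A late caspase signal is insufficient evidence of cause.

Inhibition in a tube does not tell you how much of the rescue it explains in keratinocytes, and caspases could still play a part. If the month ends first, report the reduction at each time point and explain that the drug's host and bacterial targets leave the pathway unresolved.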